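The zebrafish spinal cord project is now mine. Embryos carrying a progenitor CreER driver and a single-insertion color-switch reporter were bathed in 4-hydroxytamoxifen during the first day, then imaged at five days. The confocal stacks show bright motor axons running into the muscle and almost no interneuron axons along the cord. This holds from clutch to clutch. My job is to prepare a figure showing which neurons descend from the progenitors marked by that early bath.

I should prove that this reporter can display interneuron axons, and repeat the bath with an independent reporter, before saying that only motor neurons were marked. An insertion can express well in one neuronal class and poorly in its neighbor. Recombined interneurons would then be invisible, and each clutch would inherit the same gap.

For the first check, I will use a driver or bath time known to capture many spinal interneurons and image at five days with the existing settings. If I still cannot see their axons, the current stacks cannot rule them out.

For the second, I will choose a reporter at a different genomic site and match the driver, drug concentration and exposure. I would also like a broad, directly Cre-dependent nuclear reporter across several bath times, since nuclei are easier to count than somata buried in bright fibers.

Should both tracers show only motor axons despite being able to show interneurons, I can believe the restriction. Should either show axons attached to labeled interneurons, those cells belong in my figure. Meanwhile, the legend will name the reporter and leave other descendants open.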